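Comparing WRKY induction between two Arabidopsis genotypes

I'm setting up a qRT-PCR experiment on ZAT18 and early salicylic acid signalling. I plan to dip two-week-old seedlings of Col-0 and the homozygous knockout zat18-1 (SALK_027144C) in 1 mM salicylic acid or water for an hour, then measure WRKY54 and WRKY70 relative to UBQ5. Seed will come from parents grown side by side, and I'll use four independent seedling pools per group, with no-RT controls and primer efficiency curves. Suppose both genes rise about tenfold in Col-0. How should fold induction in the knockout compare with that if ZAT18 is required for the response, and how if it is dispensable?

Let's imagine that our curves and no-RT wells looked perfect and we still drew the wrong conclusion. Working backwards, we first reach the ratio, treated over water. If the knockout started fivefold higher and reached the same ceiling, we would see only twofold induction and might call it unresponsive. That takes a large baseline shift, though, and our water samples would reveal it. We just need to plot expression relative to UBQ5 for all four groups alongside the folds.

One step further back is the dip. An hour in liquid brings handling stress, and unbuffered salicylic acid is mildly acidic. Water accounts for the handling, and matching the pH removes the other difference. To mislead us, these effects would have to rival a tenfold response in two well-established salicylate-responsive genes, which is unlikely.

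Then we reach the seed, where our controls really are blind. A SALK line can carry additional insertions, and qPCR cannot tell us which lesion caused a phenotype. However, a second lesion would have to disrupt this particular response substantially, which is unlikely for a random hit. Nothing here suggests that the stated knockout retains function, either. A second allele or complementation would be the natural follow-up if we find a defect, but we needn't delay this comparison for it.

So we draw two pairs of bars. If ZAT18 is required, Col-0 rises tenfold while the knockout stays near onefold, a shortfall of about 3.3 cycles in ΔΔCt, and its treated expression stays low. A partial contribution gives something intermediate. If ZAT18 is dispensable, both genotypes rise about tenfold. We test the genotype-by-treatment interaction on ΔCt for each gene. Equal induction would mean that ZAT18 is unnecessary for this one-hour response to supplied salicylic acid, while leaving room for redundancy or a role in making the hormone.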